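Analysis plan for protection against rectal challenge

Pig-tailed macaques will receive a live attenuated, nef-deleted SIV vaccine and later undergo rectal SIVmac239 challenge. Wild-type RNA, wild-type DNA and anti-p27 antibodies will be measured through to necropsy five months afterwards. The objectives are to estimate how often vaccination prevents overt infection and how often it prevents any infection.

PCR and serology will decide the first objective but may overstate the second. After intravenous challenge, Indian rhesus vaccinees negative on both can show node CD8+ responses to challenge-specific Nef, probably through infection that was later suppressed or cleared. Whether this extends to our species or route is unknown.

The key comparison will therefore be with unchallenged vaccinees matched for vaccine and time since vaccination. Their necropsy tissues will be assayed blind alongside challenged, naive and wild-type-infected samples.

Viable mesenteric node cells will receive challenge-specific Nef peptides for 14 hours (5 µg/ml, 15-mers, overlap of 11). Positivity will require a CD8+ frequency above 0.01%, net of medium, for a combination of IFN-γ, TNF-α, IL-2 and IL-17. Spleen staining with KK77 will be exploratory, as its only support is anecdotal and specific to SIVrtTA.

An assay giving similar signals in unchallenged vaccinees will not alter outcomes. Signals restricted to challenged animals will be reported as probable controlled or cleared infection. Stain-positive animals will then enter a provisional intermediate category, while those with only T cell responses will retain their class.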